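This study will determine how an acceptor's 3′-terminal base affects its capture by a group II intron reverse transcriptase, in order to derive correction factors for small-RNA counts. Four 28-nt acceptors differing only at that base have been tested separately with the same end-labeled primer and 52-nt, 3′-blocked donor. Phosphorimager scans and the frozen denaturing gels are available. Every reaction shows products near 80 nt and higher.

Correction factors will rest on sequence-confirmed capture. A product near 80 nt can arise without acceptor, because the enzyme can jump to internal sites on another blocked donor. Jumps to donor ends and direct initiation by free primer may add other long products. Counting these could make a poorly captured acceptor look efficient and leave its counts undercorrected.

All regions above the unswitched product will be quantified (I), excised and sequenced using acceptor-independent amplification. With all reads in a region as the denominator, c will denote properly primed, complete donor copies, and a will denote those that also extend into acceptor. Each molecule will count once, including those reaching acceptor after a second donor. U will comprise completed, unswitched cDNA with or without non-templated additions.

Percent capture will equal 100 × Σ(I × a) / [U + Σ(I × c)]. Each correction factor will be the best acceptor's capture divided by that of the acceptor concerned.

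Because this weighting is unvalidated, factors will be provisional. No-acceptor and primer-plus-acceptor reactions will serve as approximate checks on the inferred side products.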